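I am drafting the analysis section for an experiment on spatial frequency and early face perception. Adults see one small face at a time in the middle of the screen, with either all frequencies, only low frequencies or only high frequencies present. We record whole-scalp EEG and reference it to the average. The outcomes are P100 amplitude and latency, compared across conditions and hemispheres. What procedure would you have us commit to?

Specify PO7 and PO8 as the measurement sites in all conditions, subject to a polarity check in each one.

With stimuli like yours, the high-pass waveform can have a trough at Oz, O1 and O2 just when you expect the P100, probably because fine detail elicits an overlapping negativity. Searching there for a maximum may yield a window edge or a later rebound. Pooling these electrodes with lateral ones should selectively reduce the high-pass amplitude, by an amount that is not known.

Commit to the following procedure.

1. **Verify the sites.** Examine each condition's own grand average at those five electrodes and its topography around 100 ms. A site qualifies by having a positive-going peak in all three, never by showing a strong effect. Avoid relying on a collapsed waveform, where the positive conditions can overwhelm the reversed one.
2. **Define a single window.** State 60 to 140 ms as the starting range, to be lengthened until all peaks have space on either side. A high-pass peak can fall close to 140 ms.
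3. **Extract the peaks.** Take the amplitude and latency of the highest local maximum at each electrode in every participant's condition average.
4. **Audit them.** Accept clear positive peaks preceding the N170, identified as the negativity at P7 and P8 from 130 to 200 ms. Log absences and look for reversal before interpreting them. An accumulation of picks at the edge calls for a wider window and fresh measurement of all conditions.
5. **Test the effects.** Model each outcome with spatial frequency and hemisphere as within-participant factors.

Keep the hypotheses nondirectional. Whether the high-pass P100 comes first or last, and whether it is smaller or larger, differs by laboratory. Even a shorter latency could reflect remaining overlap instead of quicker processing.

Support for the reversal is also uneven. Other cutoffs, positions, references or ages may leave O1 and O2 usable, and your first step will show whether they are.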